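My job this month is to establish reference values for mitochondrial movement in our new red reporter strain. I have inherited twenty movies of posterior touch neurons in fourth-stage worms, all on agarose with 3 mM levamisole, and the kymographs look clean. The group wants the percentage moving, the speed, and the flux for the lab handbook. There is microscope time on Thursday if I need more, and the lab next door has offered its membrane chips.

A paralyzed worm can have more mitochondria in motion than a mechanically held one. At this levamisole dose I should expect about twice the moving fraction, with anterograde runs roughly a quarter slower. Simply scoring these movies would put both biases in the handbook.

So I'll borrow the chips and get the reference values without drug. Since the effect is thinly documented, I'll also run fresh drugged worms on pads and in chips, aiming for fifteen L4s per condition. Should those two sets agree and exceed the untreated set in moving fraction, I can blame levamisole. ANOVA on per-worm fractions, with corrected pairwise tests, will assess the differences.

Pressure, axon segment, recording time, and movement cutoff must stay fixed. With a new reporter, I also need to verify that dim movers show up in every mount.

The handbook gets separate entries for fraction, speed, and flux, the last two split by direction. Flux per hour per 100 μm is 100 × movers / (hours × micrometers observed). It is noisy, so Thursday's variance will tell me how many more worms I need.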